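**Handout: Restricted fits**

A hasty reader takes a passed fit test as proof that a population expanded once. Yet a single-expansion model of DNA differences, faced with two peaks, tends to follow the larger. Sites with one shared history can then receive very different dates.

Calibrating a voltage dye can mislead just as quietly. Assume that cells pass more sodium and chloride than they do, and the calculated voltage range shrinks, making the dye seem too sensitive. Each estimate inherits the error of an untested premise.

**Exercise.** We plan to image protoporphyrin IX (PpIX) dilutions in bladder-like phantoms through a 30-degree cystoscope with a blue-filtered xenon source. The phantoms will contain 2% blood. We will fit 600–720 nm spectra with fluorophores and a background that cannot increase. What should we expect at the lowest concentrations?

**Solution.** The premise here is a background that never climbs, and PpIX is the estimate that inherits its error. In surgical microscopes, lamp leakage can outweigh autofluorescence and produce a rising background. Suspect the same of this cystoscope. If so, the weakest dilutions will have wider uncertainties and probably read low, making the instrument seem less sensitive than it is.

Record PpIX-free phantoms to see whether their spectra rise. Use a straight background with a slope of either sign, and add known PpIX signals to those blank spectra to compare recovery under both fits. Count a pixel as detected only when its amplitude exceeds its own 99.99% confidence half-width.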